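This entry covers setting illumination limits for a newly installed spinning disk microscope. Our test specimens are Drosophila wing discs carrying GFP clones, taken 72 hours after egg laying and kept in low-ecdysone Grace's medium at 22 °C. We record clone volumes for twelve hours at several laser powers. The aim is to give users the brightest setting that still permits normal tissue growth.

A quick calibration may blame the laser for slowing caused by the medium, or accept stalled controls as normal. Establish sustained growth first.

1. Add adenosine deaminase to 8.3 ng/ml on the day of use. Extracellular adenosine can inhibit fly cell division, and the enzyme stands in for clearance normally provided by the larva.
2. Hold back other supplements. Methoprene reportedly offers nothing here, and adding insulin simultaneously would obscure which change mattered.
3. Place siblings in enzyme or vehicle immediately after dissection, and score late growth and mitoses. The benefit has only qualitative support, so confirm it locally. Record specific activity, because preparations differ.
4. Leave some discs from each group unimaged until the end. Loss of mitoses in these discs cannot be due to the laser.
5. Plot ln(V₂/V₁)/(t₂ − t₁) hourly, because overall means hide plateaus. Expect healthy clones to double in very roughly eight to ten hours.
6. Compare laser powers once gently imaged discs keep growing. If they stall despite the enzyme, check oxygen supply, compression and insulin signalling first.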